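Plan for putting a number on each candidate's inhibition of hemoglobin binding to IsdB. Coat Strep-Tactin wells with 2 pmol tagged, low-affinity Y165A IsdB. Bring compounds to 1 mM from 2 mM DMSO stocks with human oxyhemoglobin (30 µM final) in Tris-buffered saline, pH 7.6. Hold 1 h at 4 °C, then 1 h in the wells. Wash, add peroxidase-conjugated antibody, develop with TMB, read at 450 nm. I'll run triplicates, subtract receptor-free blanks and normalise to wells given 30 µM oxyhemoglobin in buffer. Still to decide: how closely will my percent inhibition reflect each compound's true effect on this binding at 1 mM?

I'll work out what is in each well first. Reaching 1 mM from a 2 mM stock means that half the final volume is stock, so the compound wells contain 50% DMSO. My reference wells contain none.

Could that solvent matter as much as an inhibitor? At a percent or two I would expect little effect, but 50% is about 7 M. Hemoglobin spends two hours in it, which can loosen its fold and subunit contacts and promote oxidation, heme loss and aggregation. IsdB and the Strep-Tactin capture are exposed for an hour too. The cold may slow damage, but an already weak interaction is unlikely to come through unchanged. Reduced binding or loss of receptor would both read as inhibition.

The error could also run the other way, because damaged hemoglobin may stick to the wells, and so much DMSO weakens the hydrophobic binding on which many compounds depend. Receptor-free blanks can subtract some of the sticking, but cannot reveal lost specific binding. Washing protects the antibody and peroxidase from the solvent, although by then the binding step has already been altered.

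My percentages therefore will not reliably reflect the compounds' effects. Most likely I would see substantial apparent inhibition across the panel, even from inactive compounds, with its size impossible to predict without a test. Normalising to 50% DMSO would expose the problem, but would still measure inhibition on perturbed proteins.

I'll make stocks of 50 to 100 mM, giving 2 to 1% DMSO at 1 mM, and match that solvent level in the reference wells and blanks. A DMSO-only titration will show what the assay tolerates, and I'll check that each compound stays dissolved. If I have only the 2 mM stocks, I should test at about 20 to 40 µM and report inhibition at that concentration.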